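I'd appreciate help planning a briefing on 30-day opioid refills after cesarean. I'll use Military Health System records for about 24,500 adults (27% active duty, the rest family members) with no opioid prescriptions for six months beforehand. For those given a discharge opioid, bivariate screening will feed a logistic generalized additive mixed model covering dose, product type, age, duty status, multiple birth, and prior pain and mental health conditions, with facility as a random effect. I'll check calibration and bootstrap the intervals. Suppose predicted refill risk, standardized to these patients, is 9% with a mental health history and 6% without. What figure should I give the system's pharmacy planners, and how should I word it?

Your two predictions describe the same patients with mental health history switched on and off, so measured differences such as dose and prior pain are balanced. Pooling could still hide different associations by duty status. But for the gap to be absent in family members, it would need to be roughly 11 points in the 27% on active duty, which seems unlikely after the same operation in the same system. A weaker association in active duty is easier to hide, but would barely affect system-wide planning. An interaction check is enough.

Recording differences may not cancel, since service members are screened more routinely and family members more often have outside coverage. However, you adjust for duty status, and TRICARE pharmacy data include covered retail fills. Provided you use those, missing records are unlikely to create a gap this large.

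Give planners the absolute difference of 3 percentage points, with both risks and your bootstrap interval. I would say: "Among cesarean patients discharged with an opioid who had no opioid prescriptions in the previous six months, an estimated 9% with a recorded mental health history obtain another fill within 30 days, compared with 6% without, after adjustment for measured patient, prescription and facility differences. That is about 30 more patients refilling per 1,000 with such a history (95% interval X to Y). This association does not establish cause or indicate misuse." The risk ratio of 1.5 can be secondary. For total refill workload, use the cohort's observed overall rate.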